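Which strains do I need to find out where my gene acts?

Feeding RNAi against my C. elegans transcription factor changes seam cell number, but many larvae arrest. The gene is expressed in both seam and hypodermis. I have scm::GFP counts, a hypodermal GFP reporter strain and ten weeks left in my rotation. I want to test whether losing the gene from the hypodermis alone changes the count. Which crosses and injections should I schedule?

The usual plan starts with a sid-1 cross to stop silencing from spreading, but that may waste weeks. Hypodermal hairpins can leave the seam visibly unaffected in ordinary worms. Inject your existing strains with intron-spaced hairpins under dpy-7syn1, which avoids native dpy-7's weak expression in dividing seam cells. Target GFP first, comparing both reporters with non-carriers at matched exposures, because confinement has limited support and varies among labs. If only the hypodermis dims, target your gene. Altered counts would then support a hypodermal role, although slight seam knockdown remains possible.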